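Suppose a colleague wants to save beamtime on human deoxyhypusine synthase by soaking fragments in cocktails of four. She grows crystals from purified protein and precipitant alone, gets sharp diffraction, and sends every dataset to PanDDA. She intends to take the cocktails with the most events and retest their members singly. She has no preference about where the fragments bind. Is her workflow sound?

She should change the crystals first. Without NAD, this enzyme diffracts well, but its NAD-binding loops are disordered and are the main source of false events that swamp PanDDA. Pooling fragments leaves that disorder in place, so her ranking would send her chasing cocktails with nothing bound. Co-crystallizing with NAD orders the loops and makes the screen interpretable, at the price of one pocket she does not specifically need. She should add 5 mM NAD to protein at 20 mg/mL, mix it 1:1 with mother liquor, and soak her cocktails into the resulting crystals.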